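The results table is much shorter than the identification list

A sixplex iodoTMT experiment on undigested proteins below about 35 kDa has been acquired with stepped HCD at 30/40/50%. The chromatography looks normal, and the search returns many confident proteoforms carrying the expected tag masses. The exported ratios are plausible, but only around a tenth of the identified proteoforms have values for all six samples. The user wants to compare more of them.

**Likely cause.** The collisions are strong enough to sequence the proteins but too weak to release their reporters reliably. One stepped scan serves both purposes for peptides, whereas for whole proteins the two energy requirements lie far apart. Relabeling will not cure this, and accurate ratios do not rule it out.

**Diagnosis.** Set aside identifications without cysteine, which cannot carry a tag. In bacterial samples these are often more than half. Among the rest, calculate the share with six reporters. A value around a quarter fits this cause.

**Remedy.** The first step addresses the cause, and the others build on it.

1. Reacquire with two MS2 scans of each precursor. Use CID at a normalized energy of 25% for identification and HCD at 80% for quantification. Do not revert when identifications drop by about 30%, because the quantified count should nearly double.
2. Set a realistic target using quantified count = identifications × cysteine-containing fraction × completeness. Completeness will probably reach only about 0.6.
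3. Begin with a 2 m/z isolation window. Tightening it further tends to lose proteoforms without improving ratios.
4. Add FAIMS with stepped compensation voltages, which can multiply the yield. More negative values favor smaller species.
5. Use FLASHDeconv to combine reporters from identified and unidentified scans sharing a deconvolved precursor mass within 10 ppm and 30 seconds.
6. Filter for proteoforms that have cysteine and every channel.
7. If the table is still too short, fractionate the pooled sample. Doubling the depth may take many times the instrument hours.

**Confirmation.** Repeat the diagnostic count on a short run. Assess compression separately by adding a proteome labeled at known ratios to another labeled evenly.

**Caveats.** Few energy combinations have been explored, and experience is largely confined to bacterial lysate on one instrument. Balanced pools may fare somewhat better than very unequal ones, and amine-directed tags may behave differently.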